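An electron microscopist would naturally assume that weak diffraction from motors on a microtubule means few motors. But that signal requires regular positioning too, so a mutant that coats the microtubule and wobbles looks sparsely bound.

I also read that an engineered Gs-coupled receptor in mouse hunger neurons can drive feeding without detectably inducing c-fos, the customary activation marker. The reason is unknown, but another marker, phosphorylated CREB, reveals the response. Both standard tests ask for more than the activity itself.

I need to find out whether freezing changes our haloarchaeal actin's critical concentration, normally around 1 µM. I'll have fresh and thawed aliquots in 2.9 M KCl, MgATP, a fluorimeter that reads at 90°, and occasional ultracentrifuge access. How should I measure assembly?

The convenient choice, scattering, carries its own hidden condition, and whatever fails it will look inactive. Where motors need order and neurons need c-fos, my filaments probably need bulk. Both aliquots could read as dead, hiding any damage from freezing.

This actin forms pelletable polymer that can go undetected by scattering unless crowded. Here I can keep the readout by changing the buffer. I'll pilot 17.6% PEG 8000 with ADP and protein-free controls, then incubate both concentration series with 3 mM MgATP for three hours at 37 °C and read at 315 nm. I'll check both breakpoints against PEG-free pelleting, which should give similar values.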